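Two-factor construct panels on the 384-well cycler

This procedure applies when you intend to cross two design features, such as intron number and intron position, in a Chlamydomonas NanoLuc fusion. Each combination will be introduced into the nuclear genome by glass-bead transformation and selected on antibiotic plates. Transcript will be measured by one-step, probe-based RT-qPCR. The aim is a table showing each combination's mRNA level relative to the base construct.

Decide which clones will supply the RNA before you book the cycler. Random integration often leaves most resistant colonies without reporter expression, and combining them unscreened can give an almost uniform mRNA table even where activity differs around tenfold.

1. Test 96 random clones from every combination against the untransformed parent. The expressing share ranges from below 5% to roughly 80% across labs and constructs, so it has to be measured locally.
2. Choose one route for the whole panel, so that its entries are comparable. If all combinations mostly express, try unscreened pools, and return here if activity varies while mRNA stays level. If any has only a minority, enrich them all as follows. If one has no positives, screen further and reconsider the fusion.
3. Grow about 160 random colonies per combination in 200 µL TAP each for three days. Keep the numbers identical, because a larger screen tends to find brighter clones.
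4. Add 50 µL Nano-Glo reagent to 50 µL culture and read luminescence. Subtract the parent's reading to remove background, then divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission) to allow for culture density.
5. Expand the five most active clones per combination. This choice matters most, since pooling them exposes the mRNA differences. Reassay them to catch lost expression, and extend every screen equally if you lack positives.
6. Mix equal cell numbers so that each clone is evenly represented. Extract RNA from about 3 × 10^7 cells and treat it with DNase to remove genomic DNA.
7. Amplify the transgene and GBLP. Transgene signal must stand well clear of parental and no-reverse-transcriptase wells, which show the background.
8. Calculate ΔCq = transgene Cq − GBLP Cq to correct for input. Subtract the base construct's ΔCq to get ΔΔCq, and tabulate 2^(−ΔΔCq).
9. Head that column "Relative mRNA in top expressers", and put the fraction expressing in a column of its own.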